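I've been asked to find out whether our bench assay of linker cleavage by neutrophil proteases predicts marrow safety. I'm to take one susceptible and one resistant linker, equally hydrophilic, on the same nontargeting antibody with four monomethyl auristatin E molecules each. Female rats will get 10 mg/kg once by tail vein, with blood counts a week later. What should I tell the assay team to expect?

I notice that the endpoint comes from our standard screen, and nothing ties it to the pace of the process we're testing. If that process is still under way when we stop, we'll take an unfinished state for the final one. This happens with ACF, an enzyme that slides protein spools along DNA. When enzyme is scarce, certain defective spools seem to settle at the centre, but over days they move on, probably because equilibration is slow.

Normal counts at one week could be my unfinished state. The acute injury that our screen detects appears to go with hydrophobicity, so I expect both groups to look fairly healthy. We might then discard a useful assay for predicting a difference that we never allowed to develop.

I'll tell the team that cleavage-related injury seems to be delayed and cumulative, though the evidence is slender. A fair test needs matched antibody exposure, a vehicle group, and 10 mg/kg on days 1, 8, 15 and 22. I'll request six rats per group, neutrophil and reticulocyte counts before dosing on day 22 and again on day 29, and terminal marrow histology. The assay should be judged against those late results.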